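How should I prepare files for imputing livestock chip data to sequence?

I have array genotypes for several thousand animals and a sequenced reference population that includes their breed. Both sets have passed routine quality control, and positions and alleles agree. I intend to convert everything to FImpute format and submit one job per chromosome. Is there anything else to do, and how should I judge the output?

Screen marker density before converting anything. Routine filters leave in regions with unusually many sequence variants and few array markers, probably reflecting duplications, assembly errors or extreme polymorphism. The array cannot distinguish haplotypes well there. One such block can make FImpute abort a whole chromosome, and even a finished run can be badly wrong locally.

1. Count sequence variants and array markers in non-overlapping 1-Mb windows. Flag marker-poor windows, especially those with excess variants. There is no validated cutoff, so compare each with its chromosome's median.

2. If these are sheep on OAR 3.1 and you use FImpute 2.2, delete chromosome 10 at 70–74 Mb from the reference, targets and map, and renumber the marker indices. Keep but flag the major histocompatibility complex, at about 25–28 Mb on chromosome 20. Expect weak patches on chromosomes 4, 7, 14 and 21 and at chromosome ends too.

3. If another chromosome aborts, remove its most extreme flagged block and retry before blaming memory.

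4. Split the sequenced animals of your breed into five groups. Withhold each from the reference in turn, mask it to array density and impute it. Plot the mean correlation between true and imputed genotypes per window, since chromosome averages hide local failures. Distrust associations in windows below about 0.7, and report deleted intervals as untested.

5. Consider Eagle phasing followed by Minimac3. It takes more computation for similarly accurate calls, but its dosages are slightly better and it can finish where FImpute stops. The difficult regions still impute badly.

6. With Minimac3, start by keeping R² above 0.4, then calibrate by plotting cross-validated accuracy against binned R². Filtering can remove over half of missense variants, so inspect discarded candidates.

The chromosome 10 advice rests on thin evidence, and odd density does not guarantee failure. Run the screen on your own panel and assembly.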